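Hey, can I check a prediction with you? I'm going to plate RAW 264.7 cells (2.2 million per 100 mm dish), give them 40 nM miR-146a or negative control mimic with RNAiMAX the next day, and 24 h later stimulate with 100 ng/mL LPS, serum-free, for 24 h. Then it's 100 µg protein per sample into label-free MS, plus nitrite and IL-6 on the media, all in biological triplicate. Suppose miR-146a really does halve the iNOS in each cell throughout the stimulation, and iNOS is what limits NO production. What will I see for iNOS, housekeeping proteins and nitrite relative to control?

Loading 100 µg per sample means the MS reports each protein as a share of the total. iNOS is a small part of that total, so halving it won't noticeably shift the rest. Nitrite accumulates in the medium, so it follows NO output per cell multiplied by cell number.

Cell loss could therefore lower nitrite too, but it would have to be specific to miR-146a. Both arms get the same lipid, RNA dose, serum withdrawal and LPS, so those stresses cancel in the ratio. A 40 nM mimic dose is routine, and there is little reason to expect a miRNA that damps LPS signalling to kill substantially more cells.

With iNOS limiting and halved throughout, NO is made at half the rate for the whole 24 hours. Allowing for scatter among triplicates, you should see iNOS at about 0.5 times control (log2 ratio near −1), housekeeping proteins at about 1, and nitrite at roughly half of control after subtracting the medium blank.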